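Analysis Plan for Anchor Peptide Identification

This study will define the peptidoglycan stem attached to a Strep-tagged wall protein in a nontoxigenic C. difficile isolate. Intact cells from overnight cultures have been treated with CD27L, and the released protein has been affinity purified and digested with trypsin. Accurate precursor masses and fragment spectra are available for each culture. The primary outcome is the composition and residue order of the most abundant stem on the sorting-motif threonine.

We will search stems with and without L-Ala, because intact-cell digests can yield anchors beginning at D-Glu despite CD27L's amidase annotation. A 372.164 Da addition fits positions 1–3 and 2–4 equally, so we will provisionally assign the likelier form, with D-Ala last.

Because precedent is thin, confirmation will require several fragments unexplained by the protein itself. We will seek Glu loss (129.043 Da), y ions retaining 243.122 Da, and C-terminal alanine loss (89.048 Da). Losses of 71.037 and 200.080 Da will instead support a stem beginning with L-Ala.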